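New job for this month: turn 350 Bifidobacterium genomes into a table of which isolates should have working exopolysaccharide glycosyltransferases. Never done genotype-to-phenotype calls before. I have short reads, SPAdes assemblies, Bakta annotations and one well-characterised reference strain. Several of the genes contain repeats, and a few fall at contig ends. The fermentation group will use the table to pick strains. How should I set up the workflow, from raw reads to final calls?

I'd call genes from the assemblies, verify them against the reads, and report predicted function with a confidence level. Pilot on your reference and about 20 isolates.

- Trim with fastp and check assemblies with QUAST and CheckM2, aiming for 30-fold coverage, over 95% completeness and under 5% contamination. Confirm species with GTDB-Tk.
- Search assemblies with your reference proteins using tblastn, starting at 80% identity and 90% coverage, and inspect partial hits. Bifidobacterial EPS clusters vary greatly, so also use dbCAN and Bakta annotations, and search separately for priming transferases.
- Check for premature stops, frameshifts and insertion sequences, including in export and polymerisation genes.
- Map reads back with BWA-MEM. For repeats, require about ten reads spanning both flanks, with 90% agreeing on length. Flag frameshifted or mixed tracts as potentially phase variable. Leave in-frame lengths that differ from a known active allele unresolved until assayed, since gaining or losing even one residue can sometimes disable an enzyme.
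- Resolve contig ends using Bandage, PCR or long reads. Never score them as absent.

Give each gene a call of intact, disrupted, variable, absent or unresolved, with its evidence, then add one summary ranking per isolate.

Intact genes don't guarantee EPS, so test 20 to 30 isolates, including predicted negatives, in the fermentation group's medium. Ropiness is a quick screen, but confirm by phenol-sulfuric acid assay on precipitated, dialysed material. Include an uninoculated blank, because yeast extract contributes polysaccharide.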